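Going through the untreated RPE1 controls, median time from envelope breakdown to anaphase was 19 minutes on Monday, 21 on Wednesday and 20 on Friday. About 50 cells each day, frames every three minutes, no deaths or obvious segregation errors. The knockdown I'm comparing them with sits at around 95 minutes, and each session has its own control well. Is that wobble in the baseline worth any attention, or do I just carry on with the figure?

Carry on with the figure. Medians of 19 to 21 minutes are normal for RPE1, and the two minute spread is smaller than your frame interval and tiny beside a delay of about 75 minutes.

Plot individual cells coloured by session, with the three session medians overlaid for each condition. If you run a test, pair each knockdown median with its own day's control, so that n is three experiments. Give the frame interval and cell numbers in the legend.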